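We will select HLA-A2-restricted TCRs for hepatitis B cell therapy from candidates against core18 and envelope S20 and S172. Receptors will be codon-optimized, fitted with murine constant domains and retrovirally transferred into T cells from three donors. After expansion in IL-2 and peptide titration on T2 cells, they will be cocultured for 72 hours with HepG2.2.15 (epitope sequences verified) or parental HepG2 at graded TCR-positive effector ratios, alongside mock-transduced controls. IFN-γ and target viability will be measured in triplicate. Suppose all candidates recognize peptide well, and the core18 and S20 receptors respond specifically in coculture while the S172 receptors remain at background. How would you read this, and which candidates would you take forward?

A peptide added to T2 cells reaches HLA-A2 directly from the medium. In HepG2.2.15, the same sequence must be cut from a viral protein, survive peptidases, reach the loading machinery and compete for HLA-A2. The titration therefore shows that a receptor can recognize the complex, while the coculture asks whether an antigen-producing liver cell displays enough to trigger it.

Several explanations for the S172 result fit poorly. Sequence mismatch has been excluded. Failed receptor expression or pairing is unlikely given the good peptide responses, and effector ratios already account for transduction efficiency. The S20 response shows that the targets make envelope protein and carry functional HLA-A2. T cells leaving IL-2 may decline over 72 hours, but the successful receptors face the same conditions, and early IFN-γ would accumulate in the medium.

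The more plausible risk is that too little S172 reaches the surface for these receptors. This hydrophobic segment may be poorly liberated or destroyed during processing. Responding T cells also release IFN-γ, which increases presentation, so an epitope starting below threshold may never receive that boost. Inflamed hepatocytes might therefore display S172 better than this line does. Even without inflammation, would another antigen-producing cell give the same answer? Surface display depends on how much envelope a cell makes and how it processes it, and this screen samples just one line. The S20 response shows that S20 clears the threshold for its own receptors, but says little about S172. A somewhat less sensitive receptor could stay silent here and still kill cells that make more envelope or liberate the peptide better. Since no S172 receptor has responded, the assay has no positive control for that epitope, and discarding the group risks acting on a false negative. Findings differ among labs and HepG2 lines, so the explanation needs testing with these receptors.

The core18 and S20 responses are specific against the parental and mock controls, and I would take those receptors forward now. I would retain the S172 receptors as unresolved and repeat their IFN-γ and killing assays on two further targets with antigen-negative controls: a hepatoma line expressing more envelope, and an unrelated background such as HeLa carrying HLA-A2 and full-length S. I would drop a receptor only if it fails where another S172 receptor responds specifically, and confirm those that pass on infected HLA-A2-positive liver cells.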